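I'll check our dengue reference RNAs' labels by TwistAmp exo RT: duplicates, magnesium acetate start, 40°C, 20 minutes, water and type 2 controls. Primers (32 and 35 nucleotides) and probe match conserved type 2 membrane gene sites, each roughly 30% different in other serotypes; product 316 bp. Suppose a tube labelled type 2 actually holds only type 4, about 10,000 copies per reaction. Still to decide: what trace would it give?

Reverse transcriptase first makes cDNA. Recombinase then pairs the primers with matching sequence, and a strand-displacing polymerase extends them. Fluorescence appears when the probe anneals to the product and exonuclease III cuts its abasic site, separating fluorophore from quencher. A rising trace therefore needs both primers to work and the probe to form a good duplex.

At 40°C, could mismatch tolerance let type 4 through? This chemistry often accepts a few scattered mismatches per oligo. However, 30% divergence means about ten in each primer and roughly fifteen in a typical 50-nucleotide probe. That averages one every three or four bases, leaving little continuous sequence for pairing or extension, and all three sites would have to work anyway. An input of 10,000 copies is ample for a matched target, but far too little for rare mispriming to give a signal without efficient amplification and probe cleavage. Cross-reaction is not a realistic prospect here.

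The mislabelled tube should give a flat trace in both duplicates for the full 20 minutes, resembling water apart from minor baseline drift. The type 2 control should rise clearly, at roughly five to ten minutes.

That pattern would flag the tube as containing no detectable type 2 RNA. Identifying its contents as type 4 would take a type 4 assay or sequencing.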